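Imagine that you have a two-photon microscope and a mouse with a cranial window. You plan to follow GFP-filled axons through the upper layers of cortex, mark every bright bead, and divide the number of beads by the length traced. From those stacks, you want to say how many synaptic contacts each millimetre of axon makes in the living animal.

Report beads per millimetre as varicosity density, with a range for what it could mean synaptically. A bead can lack a synapse, and a synapse can lie between beads, so your count could be high or low. Bouton density is bead density times p/s, where p is the share of beads that are synaptic and s is the share of presynaptic sites you see. Laboratories disagree on the numbers, so check your own case by varying both widely. If your conclusion changes across that range, measure both by electron microscopy of axons you imaged.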